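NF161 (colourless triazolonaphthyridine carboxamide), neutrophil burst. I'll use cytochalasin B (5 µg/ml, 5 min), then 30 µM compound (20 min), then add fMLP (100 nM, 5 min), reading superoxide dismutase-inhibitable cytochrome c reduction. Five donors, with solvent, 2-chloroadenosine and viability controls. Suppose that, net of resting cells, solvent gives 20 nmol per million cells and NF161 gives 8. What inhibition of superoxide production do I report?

Let's put 20 and 8 on the board, imagine that our conclusion proved wrong despite clean controls, and work backwards. Solvent covers the vehicle, 2-chloroadenosine shows that the burst can be inhibited, and viability excludes killing. None of them watches the step between superoxide leaving the cell and cytochrome c being reduced. If NF161 intercepted superoxide or reoxidised the cytochrome, we would see less signal from an unchanged burst.

How good a scavenger would it need to be? Cytochrome c is usually present at roughly 50–100 µM and reacts with superoxide at roughly a million per molar per second. To divert 60% of the flux, 30 µM compound would need a rate constant of several million, while being substantially consumed or else recycling. We might suspect that of a catechol, quinone or redox-active metal complex, but a triazolonaphthyridine carboxamide offers no obvious chemistry for it, or for rapidly oxidising cytochrome c. Optical interference is weaker still, because a colourless compound should barely absorb at 550 nm and any constant offset cancels in the dismutase subtraction.

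We could also ask whether the control ran out of cytochrome c, making us underestimate inhibition. At roughly a million cells per ml, 20 nmol corresponds to 20 µM reduced, comfortably within the usual supply. Only a much denser suspension or unusually little cytochrome would change that.

Neither route looks likely, so we calculate (20 − 8)/20 and report 60% inhibition of fMLP-stimulated superoxide production by 30 µM NF161 in cytochalasin B-treated neutrophils, measured as dismutase-inhibitable cytochrome c reduction over 5 min. We calculate it against each donor's own solvent control and give the mean and spread. A cell-free xanthine/xanthine oxidase test would be useful if we later pursue mechanism, but the figure stands without it.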